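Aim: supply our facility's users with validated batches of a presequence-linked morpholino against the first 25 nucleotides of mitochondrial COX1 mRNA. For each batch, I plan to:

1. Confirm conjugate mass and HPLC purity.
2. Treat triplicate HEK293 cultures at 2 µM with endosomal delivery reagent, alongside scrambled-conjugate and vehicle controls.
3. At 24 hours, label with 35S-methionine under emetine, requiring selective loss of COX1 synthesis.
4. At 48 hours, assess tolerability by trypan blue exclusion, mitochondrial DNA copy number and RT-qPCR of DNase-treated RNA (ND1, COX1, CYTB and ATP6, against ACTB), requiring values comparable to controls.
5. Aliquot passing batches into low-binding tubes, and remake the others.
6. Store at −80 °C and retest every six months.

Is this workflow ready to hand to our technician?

The conjugate has a long journey, so let's walk it from the tube to its target. Mass and HPLC establish that we made the right molecule. It could then stick in endosomes, lose its presequence or fail to enter mitochondria, but any serious loss would show up as a failed labelling test. Emetine silences cytosolic ribosomes, and the other mitochondrial products tell us whether inhibition is selective. Membrane damage from the presequence or delivery reagent is reasonably covered by those same bands, the controls and trypan blue.

Once inside, the morpholino pairs with the start of COX1 mRNA. It does not recruit RNase H, so we might expect the transcript level to stay constant. However, we have now created a message that cannot load ribosomes, and its protection and turnover may change. By 48 hours, mitochondrial nucleases could have removed a substantial share precisely because the reagent worked, though labs differ on whether impaired translation lowers this mRNA, raises it or leaves it unchanged. Step 4 would score that as poor tolerability, and step 5 would have our technician remake a good batch, probably with the same outcome.

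Bound morpholino might also accompany the RNA through extraction, survive DNase and obstruct reverse transcription. That matters mainly if the amplicon reaches the extreme 5′ end, so an internal amplicon should largely escape it. Either way, a low COX1 value would not establish toxicity. ND1, CYTB and ATP6 are better witnesses. Although they share a precursor with COX1, they are cut into separate messages, so together with DNA copy number they can report general mitochondrial disturbance. Losses during storage are addressed by low-binding tubes and functional retesting.

I would hand this over after one change, which is to remove COX1 RNA from the tolerability pass criteria and record it for information only. We keep selective loss of COX1 synthesis as the potency test and retain the other requirements. I am unsure how far the transcript will move, but confident that requiring it to stay unchanged risks rejecting batches for doing their job.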